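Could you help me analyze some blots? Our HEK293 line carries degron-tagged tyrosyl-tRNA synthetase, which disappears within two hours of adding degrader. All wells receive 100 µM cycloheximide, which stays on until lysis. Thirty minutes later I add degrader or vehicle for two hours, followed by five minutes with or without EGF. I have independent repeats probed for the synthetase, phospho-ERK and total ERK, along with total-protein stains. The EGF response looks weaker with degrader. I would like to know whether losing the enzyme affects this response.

An ordinary comparison of the bands will answer your question.

Synthetase depletion becomes hard to interpret when cells spend days making less protein than their controls. That deficit can be severe even with normal phospho-eIF2α and REDD1, so it has to be measured and then imitated with inhibitors for the same duration. In your protocol, both arms have translation blocked before the enzyme is removed, and they stay blocked until lysis. The degrader has no opportunity to create that difference, so you need neither a labeling series nor a prolonged inhibitor titration.

1. Choose unsaturated exposures within the linear range of each antibody. Subtract local background in the same way for every lane.

2. Normalize the synthetase band to the total-protein stain, and confirm depletion in each repeat.

3. Divide phospho-ERK by total ERK for every sample. Also report total ERK relative to the stain, so readers can see whether the denominator moved.

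4. Within each arm, subtract the unstimulated ratio from the EGF-stimulated ratio. This gives the EGF response. Show the unstimulated values too, because a raised baseline can make a response look smaller.

5. Divide the degrader response by the vehicle response from the same experiment and membrane. Plot each repeat and give a confidence interval, treating independent experiments as the replicates.

6. As with any degron experiment, run the same protocol in the untagged parental line to check that the compound does not affect ERK by itself.

If the reduction is reproducible and confined to the tagged line, report that acute removal of tyrosyl-tRNA synthetase weakens EGF-induced ERK phosphorylation in cycloheximide-treated cells. Keep that condition in the sentence, since it describes the cells you tested. Whether the enzyme contacts a pathway component directly is a question for a later experiment.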